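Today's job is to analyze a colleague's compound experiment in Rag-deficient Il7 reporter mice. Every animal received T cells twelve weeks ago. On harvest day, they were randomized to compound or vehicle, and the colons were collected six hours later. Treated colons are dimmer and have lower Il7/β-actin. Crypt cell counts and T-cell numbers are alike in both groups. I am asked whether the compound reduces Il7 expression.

Would these assays be expected to diverge? They can when reconstituted mice are compared with lymphopenic ones. T cells consume IL-7, and the resulting epithelial loss lowers light but largely cancels in qPCR, while apparent relief of receptor-dependent repression raises Il7/β-actin. Laboratories differ on that, so anyone making that comparison should check it against cell counts.

Here, both groups were equally reconstituted and their epithelium matches. I will calculate the usual treated-to-vehicle ratios with confidence intervals and read the shared decrease as reduced expression.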